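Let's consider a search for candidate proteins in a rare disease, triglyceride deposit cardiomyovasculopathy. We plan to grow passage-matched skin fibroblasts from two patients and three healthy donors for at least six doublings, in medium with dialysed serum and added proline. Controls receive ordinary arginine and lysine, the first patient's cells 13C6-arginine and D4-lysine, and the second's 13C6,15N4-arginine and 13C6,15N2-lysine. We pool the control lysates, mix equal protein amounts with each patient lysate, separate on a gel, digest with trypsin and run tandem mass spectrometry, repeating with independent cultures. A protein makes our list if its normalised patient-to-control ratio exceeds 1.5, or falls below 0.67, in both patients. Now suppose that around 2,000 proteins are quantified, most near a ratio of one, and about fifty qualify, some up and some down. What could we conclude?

We could conclude that we have about fifty reasonable candidates whose abundance differs between these patients' fibroblasts and the pooled controls.

Since only the patient cells carry heavy amino acids, we should ask whether labelling could create the differences. It would have to shift particular proteins by at least 1.5-fold, with both sets of labels. Carbon-13 and nitrogen-15 in two amino acids have negligible effects on cell physiology, and deuterated lysine causes only a small shift in chromatographic retention, which is handled by integrating whole peaks. The second patient's labels contain no deuterium anyway. Six doublings leave at most about 1.6% of the original unlabelled protein, enough to lower ratios by roughly 3%, and normalisation removes most of that. Added proline suppresses the conversion of heavy arginine to proline, while dialysed serum keeps out free light amino acids. These effects are far below our thresholds, and finding most ratios near one, with changes in both directions, fits a well-behaved measurement. After the routine removal of keratin and serum contaminants, we have no reason to attribute the list to labelling.

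With two patients, the list nominates proteins for study without establishing that they cause the disease or change in every case. We would rank them by effect size, peptide support and agreement between cultures, then take the strongest forward to immunoblotting or targeted mass spectrometry in individual donors and further patients.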